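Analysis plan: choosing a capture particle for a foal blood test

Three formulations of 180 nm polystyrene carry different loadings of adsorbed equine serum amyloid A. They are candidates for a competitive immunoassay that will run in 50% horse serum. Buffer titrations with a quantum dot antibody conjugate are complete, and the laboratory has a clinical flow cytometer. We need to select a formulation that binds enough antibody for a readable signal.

Selection will rest on background-corrected titration plateaus measured unwashed in 50% serum with confirmed analyte depletion. Buffer results could pass an unusable formulation, because serum may remove 80–95% of the signal. That estimate has narrow support, so each candidate gets a parallel buffer series.

Since single particles are too faint, we will illuminate many together at one fixed concentration giving scatter above blank.

Controls will comprise serum exposure followed by washing and buffer staining, and buffer staining followed by washing and reading in serum. Two buffer-level readings will implicate impeded binding rather than desorption or quenching.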